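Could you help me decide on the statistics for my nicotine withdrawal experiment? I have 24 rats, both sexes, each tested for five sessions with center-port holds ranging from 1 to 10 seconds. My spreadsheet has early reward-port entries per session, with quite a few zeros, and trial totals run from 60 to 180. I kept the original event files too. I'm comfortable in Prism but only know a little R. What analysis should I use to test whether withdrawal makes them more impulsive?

I'd use mixed-effects regression on individual trials. It handles unequal trial totals and repeated testing, and usually accommodates the zeros too. It also lets you use hold duration, which matters because withdrawal may only affect the long waits.

First, recover a second main measure from your event files: premature initiations, where the rat pulls out before the cue and quickly returns without visiting a reward port. If leaving only pauses the hold timer, these can be several times more common than early entries and show an effect that entries miss. Set cutoffs for beam flicker and long absences, and decide which measure is primary, before comparing conditions. Report both.

Make one row per trial, excluding correction trials, with rat, sex, condition, session, scheduled hold, initiation count and early entry (0 or 1). Standardize the hold as hold_z, then run this in R:

library(lme4)

m <- glmer(early ~ condition * hold_z + sex + factor(session) + (1 + hold_z | rat) + (1 | rat:session), family = binomial, data = d)

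For initiations, which can repeat within a trial, use glmer.nb with the same predictors and no family argument. If leaving ends the trial, use the binomial model on early exits instead.

This assumes separate withdrawal and control groups. If each rat experienced both conditions, add condition beside hold_z in the rat term. If they all followed the same schedule, also drop factor(session), and acknowledge that withdrawal is confounded with order. For a singular fit, try removing the random hold slope.

Make the condition effect your primary test, check its interaction with hold, and report odds or rate ratios with 95% confidence intervals. The emmeans package will give you predictions to plot against hold in Prism. Add a condition by session interaction if your sessions track the course of withdrawal, but treat sex differences as exploratory with 24 rats.

Check omissions and reward collection latency as well, since withdrawal can reduce motivation and mask impulsivity.

If you'd rather stay in Prism, calculate each rat's initiations per trial and percentage of trials with an early entry, pooled within condition, and run a condition by sex ANOVA on each, with repeated measures if appropriate. That is defensible if pooling removes most of the zeros, though you lose the hold effect unless you separate short and long holds.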